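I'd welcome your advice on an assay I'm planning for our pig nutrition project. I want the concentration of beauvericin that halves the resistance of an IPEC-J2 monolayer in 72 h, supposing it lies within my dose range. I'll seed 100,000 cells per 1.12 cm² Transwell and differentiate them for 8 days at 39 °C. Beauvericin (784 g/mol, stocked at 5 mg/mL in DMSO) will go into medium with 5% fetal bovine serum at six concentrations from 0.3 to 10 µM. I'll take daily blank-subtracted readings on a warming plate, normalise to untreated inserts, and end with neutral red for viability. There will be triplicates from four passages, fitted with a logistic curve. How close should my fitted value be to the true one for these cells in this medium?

I picture the cells after eight days as a confluent, polarised sheet at 39 °C, which is normal body temperature for a pig. At dosing they meet both beauvericin and DMSO, while the untreated inserts meet neither, so could solvent account for some of the fall? The stock is about 6.4 mM, making the top dose a 640-fold dilution, or 0.16% DMSO. At 3 µM it is about 0.05%. Three days near 1% would concern me, but these levels are unlikely to move resistance much against a 50% endpoint. A matched solvent insert would confirm that cheaply.

Over the next hours, the lipophilic beauvericin distributes among serum proteins, membranes and plastic, so the cells experience less free compound than was added. Serum binding is part of potency in this medium, however, and serum also helps keep the compound dissolved and limits loss to plastic. That matters mainly when transferring the number to other conditions.

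Once a day, the cells spend a few minutes outside the incubator. Cooling raises resistance and loss of carbon dioxide raises pH, but the warming plate limits the first, and the controls share both. The cells then have a day to recover. At the higher doses some may be dying by 72 h, and neutral red will show whether that accompanies the fall. This affects the explanation without changing the concentration that halves resistance.

I expect the fitted value to be close to the true nominal concentration for these cells in this medium, with no substantial systematic error. With doses about twofold apart and four passages, my rough expectation is agreement within 20–50%, set mostly by passage variation and curve steepness. It will be less precise if the midpoint lies near either end of the range. I would read off where the curve crosses 50% of the time-matched control.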